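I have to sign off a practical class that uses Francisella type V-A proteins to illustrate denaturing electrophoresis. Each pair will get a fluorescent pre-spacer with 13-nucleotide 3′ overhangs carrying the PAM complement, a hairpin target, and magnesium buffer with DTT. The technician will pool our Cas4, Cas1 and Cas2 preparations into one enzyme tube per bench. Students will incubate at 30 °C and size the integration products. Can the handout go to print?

Pooling saves pipetting, but it also removes any interval in which the first enzyme of a sequence works undisturbed. Where a later participant inhibits that enzyme, the shortcut stops the whole sequence, however carefully everything else is done.

The students need Cas4 to cut back the overhangs before Cas1 and Cas2 can insert the duplex. It's tempting to think that Cas1 will help, as it does in some type I systems. But when these particular proteins come from separate purifications, Cas1 turns Cas4's nuclease off. Nobody is sure whether it acts on the enzyme or covers the DNA. Every bench would get a gel with no product to size, and the students would blame their own technique.

The handout needs two enzyme tubes and two incubations. The first tube will supply Cas4 alone, at about 5 µM final, to 10 nM pre-spacer for 30 minutes at 18 °C. The second will supply Cas1 at 1 µM and Cas2 at 5–10 µM, added with 150 nM hairpin for 30 minutes at 30 °C. Because unaccompanied Cas4 can degrade the DNA completely, I'll titrate our batch and run a time course, then print the dose and time that leave a lasting shortened band.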